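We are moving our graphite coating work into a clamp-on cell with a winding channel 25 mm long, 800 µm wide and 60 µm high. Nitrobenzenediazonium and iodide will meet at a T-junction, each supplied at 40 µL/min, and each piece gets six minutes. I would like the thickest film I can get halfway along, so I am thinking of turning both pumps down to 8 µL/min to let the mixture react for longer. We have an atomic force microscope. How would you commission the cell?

Try a faster setting as well before you commit to the slower one. In a straight channel about 7 mm long, a few minutes of this chemistry gives only a monolayer at either slow or very fast flow, and about twice that mid-channel at intermediate flow. Slow flow needs around an hour to get nearly level. Turning down your pumps could thus cost you thickness, although your geometry may put the best flow somewhere quite different.

Coat two pieces each at 8, 40 and 160 µL/min per inlet, which is one fifth of your present flow, the flow itself and four times it. Keep all six runs to six minutes, with the same concentrations.

Scratch each film to bare graphite and measure the step with your microscope. Always use the centreline halfway along, as thickness can vary along and across the channel. Image the holes there too. Raman D/G ratios will not rank the thicknesses for you.

If one flow leads by more than the spread between duplicates, adopt it and try longer runs for extra thickness. Otherwise, take the flow that gives adequate coverage with the least reagent.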